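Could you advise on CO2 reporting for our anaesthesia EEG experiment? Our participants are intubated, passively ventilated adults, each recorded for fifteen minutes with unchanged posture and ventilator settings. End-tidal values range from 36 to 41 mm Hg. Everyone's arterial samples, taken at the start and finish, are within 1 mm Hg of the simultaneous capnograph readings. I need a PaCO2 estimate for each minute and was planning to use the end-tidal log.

Go ahead with the log. End-tidal readings often run several mm Hg low under anaesthesia, and lower still in injured lungs. When that happens, a 10-second inspiratory hold followed by a 4-second expiration can close the average gap. Your paired samples show no meaningful gap at either end of a short, steady recording, so a hold has nothing to correct. Average the breaths with clean plateaus within each minute, add no offset, and report those values as estimates alongside the arterial checks.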